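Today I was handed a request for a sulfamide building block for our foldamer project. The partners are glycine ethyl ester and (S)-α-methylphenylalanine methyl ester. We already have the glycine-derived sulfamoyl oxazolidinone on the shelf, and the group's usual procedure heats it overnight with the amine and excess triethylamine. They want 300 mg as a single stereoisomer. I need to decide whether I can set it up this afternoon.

A hasty verdict would reject our procedure over a stereochemical risk that these partners do not have. Long heating with base can turn amino ester sulfamides into diastereomer mixtures, probably by removing and replacing a hydrogen at a stereogenic α-carbon. Where that is possible, I would plan for doubled NMR signals and prefer to make the sulfamoyl chloride without base, then couple it cold.

Here the only stereocentre is the α-carbon of α-methylphenylalanine, which carries no hydrogen. Glycine has α-hydrogens, but its α-carbon is not a stereocentre, so exchanging them changes nothing. With just one stereocentre, the product has no epimeric diastereomer to form either. Changing routes would cost a day and require handling sulfuryl chloride for no stereochemical benefit.

I will use the oxazolidinone from the shelf under our usual conditions. The amine is hindered, so I will check conversion by LC-MS before stopping. Then I will wash with acid and brine, run a column and record the routine proton and carbon spectra. The reaction can go on this afternoon.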